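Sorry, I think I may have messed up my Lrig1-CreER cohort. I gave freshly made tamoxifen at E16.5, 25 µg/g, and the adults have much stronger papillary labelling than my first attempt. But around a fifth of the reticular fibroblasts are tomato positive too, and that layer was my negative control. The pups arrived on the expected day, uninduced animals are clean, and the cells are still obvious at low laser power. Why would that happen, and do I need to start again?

I doubt you've messed up, and you probably don't need to start again. Reticular label is expected when Lrig1-CreER induction at E16.5 is efficient, so that layer isn't a valid negative control. Sparse induction marks mainly arrector pili and dermal papilla, while efficient induction gives broad papillary and dermal sheath labelling, along with reticular fibroblasts and occasional Sca1 positive cells in the fat. Whether that reflects recombination in weakly expressing cells or later mixing is unresolved. Most likely, the fresh tamoxifen delivered a higher effective dose than your first batch. Your checks already argue against mistimed embryos, leak and autofluorescence.

Compare your preparation notes to see whether the first stock was older or incompletely dissolved, and recheck the concentration and injected volume. There's no established normal reticular fraction, so plot reticular against papillary labelling for each mouse from both cohorts, marking the litters and matching age and hair cycle stage. If they rise together, induction efficiency is the likely answer. Also look at where the deep cells sit, because dermal sheath and arrector pili cells belong to the upper lineage and can inflate a reticular count. Rescoring PDGFRα positive cells well away from follicles will settle that, though I'd expect some label to remain.

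The cohort is still useful for following a population enriched for papillary cells, provided you report the labelling in both layers and use your uninduced animals as the negative control for the reporter. Judge any treatment against identically induced, vehicle-treated mice. The label alone can't show that papillary cells move deeper or become reticular cells or fat, or that labelled cells in a wound are exclusively papillary. If you need to separate the lineages, add a complementary Dlk1-CreER trace at E16.5, which should stay in the lower dermis of adult telogen skin.

If you also need a more restricted Lrig1 trace, pilot fresh tamoxifen at about 6, 12 and 25 µg/g at E16.5, diluting the stock so that each dam gets a similar, easily measured volume. Collect at P2 to see the starting pattern, and choose the highest dose that leaves the reticular layer nearly blank, even if papillary labelling is patchier. Confirm it in adult littermates, since deep label could appear later and a low dose may mark little beyond arrector pili and dermal papilla. If even the lowest dose labels deep cells, measure that baseline in littermates and compare your endpoints against it. Keep the current mice while the pilot runs.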